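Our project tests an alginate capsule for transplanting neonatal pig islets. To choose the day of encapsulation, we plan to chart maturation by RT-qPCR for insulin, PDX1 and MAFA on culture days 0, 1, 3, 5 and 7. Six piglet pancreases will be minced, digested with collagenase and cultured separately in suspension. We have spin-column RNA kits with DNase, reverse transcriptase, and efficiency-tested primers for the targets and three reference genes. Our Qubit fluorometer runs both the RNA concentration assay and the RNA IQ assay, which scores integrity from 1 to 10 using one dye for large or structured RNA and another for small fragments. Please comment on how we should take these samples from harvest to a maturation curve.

Your samples will change a great deal over the week. Fresh neonatal pancreatic digest is mostly exocrine tissue, which is known to be rich in RNase and largely dies away in culture. RNA damage is therefore likely to be worst early, and improving RNA quality could masquerade as maturation.

Three reference genes would correct for input, but not reliably for transcripts losing amplifiable template at different rates. Genomic DNA and primer efficiency are lesser concerns, given your DNase step and tested primers.

The natural safeguard is the IQ score, so consider what it measures. One dye responds to large or structured RNA, and ribosomal RNA can be nicked many times while its pieces remain folded. Partly digested samples could thus score well after the messenger RNA has suffered. I cannot be sure this will happen in your extracts, but a row of high scores would not exclude the very bias that threatens the curve. You need to see fragment sizes.

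Exocrine loss also raises the endocrine share of the RNA, so all three targets can climb without any beta cell maturing. That enrichment is useful for encapsulation, but it changes the reading. MAFA rising relative to insulin is better evidence of maturation than everything rising together, while PDX1 is ambiguous because immature duct cells also express it.

I would sample each pancreas on all five days, wash the clusters briefly in cold buffer, and homogenize them immediately in guanidinium lysis buffer with reducing agent. After column purification with DNase, use the Qubit for concentration, but judge integrity by capillary electrophoresis or a denaturing gel. Run the first piglet's series before using the others, looking for comparably sharp 28S and 18S bands, or a RIN of about 7 or better, on every day.

Then reverse transcribe equal inputs, normalize to the geometric mean of the references, and plot six individual curves, using day 0 as baseline only if it is intact. Encapsulate when insulin and the MAFA-to-insulin ratio level off, or on day 7 if they are still rising.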